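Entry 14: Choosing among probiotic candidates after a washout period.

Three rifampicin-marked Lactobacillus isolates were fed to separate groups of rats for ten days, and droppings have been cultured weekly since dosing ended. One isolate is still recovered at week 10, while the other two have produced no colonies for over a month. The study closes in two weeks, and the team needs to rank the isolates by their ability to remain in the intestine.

Culture separate gut segments from every rat at necropsy before ranking the isolates, and be sure to include the rats with negative droppings. Droppings show what is shed and cannot locate a resident population. Bacteria can remain in gut contents after months of negative fecal cultures, sometimes one or two orders of magnitude above the fecal detection limit. A ranking based on droppings could therefore discard a persistent candidate.

1. Hold all groups until the same closing date, and obtain fresh droppings just before euthanasia.
2. Empty the proximal small intestine, ileum, cecum and colon into separate preweighed tubes, using clean tools for each.
3. Weigh and homogenize the contents, prepare dilutions, and spread them on the rifampicin medium used for droppings.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Repeat the calculation with one colony to find that sample's detection limit. A nearly empty segment has a high limit, so its blank plate says little.
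5. Tabulate loads and the proportion of positive rats by segment. Compare isolates within each segment using Kruskal–Wallis followed by Dunn's test, without treating a nonsignificant result as equivalence.
6. Match each rat's segments to its final droppings. Verify colony identity where they conflict, and record verified internal positives as carriage without detectable shedding. If any selection relies on a plasmid, check for its loss with a chromosomal marker.
7. Rank shedding duration, intestinal load and regional distribution separately. Describe an isolate with no positive segments as undetected at those sites and limits.

Support for this precaution comes from limited work on enterobacteria in mice, and the mechanism is unknown. Your segment counts will show whether it applies to lactobacilli in rats. If necropsy is impossible, rank only the duration of detectable shedding and state that final carriage of the two negative isolates is undetermined.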